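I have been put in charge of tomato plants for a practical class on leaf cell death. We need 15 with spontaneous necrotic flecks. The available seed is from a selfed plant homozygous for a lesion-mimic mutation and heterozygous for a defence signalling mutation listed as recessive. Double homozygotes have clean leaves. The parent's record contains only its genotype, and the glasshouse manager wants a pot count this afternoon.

The listing does not tell me whether this allele is recessive for flecking in this background. In Arabidopsis atips1, one copy of the ordinarily recessive sid2 mutation prevents lesions. That is narrow evidence and may not apply to tomato, but it gives me reason to check.

Half my seedlings will be heterozygous. Writing a, b and c for the flecking frequencies with zero, one and two suppressor alleles, my usable fraction is p = a/4 + b/2 + c/4. It is 0.75 if heterozygotes fleck and 0.25 if they stay clean. Twenty pots could thus leave the class with about five specimens.

Until I know, I will budget at 0.25. For about 97.5% confidence, I need Np − 2√(Np(1−p)) to reach 15, and 100 plants gives about 16. I will request 100 pots and sow spare seed for germination losses.

Meanwhile, I will grow a few genotyped heterozygotes beside lesion-only mutants of the same age under identical inducing conditions. If both fleck reliably, I can cut the booking to 28.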